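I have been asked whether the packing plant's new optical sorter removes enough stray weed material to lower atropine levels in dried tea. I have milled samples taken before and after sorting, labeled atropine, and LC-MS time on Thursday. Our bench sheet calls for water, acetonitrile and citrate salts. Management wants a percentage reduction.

My percentage depends on quantifying the cleaner, sorted tea. If preparation wastes signal, I will only be able to report a bound.

That makes me question the water. The neutral fraction of a base is 1/(1 + 10^(pKa − pH)). With a pKa near 9.8 and a buffer near pH 5, practically all the atropine carries a charge. It would probably settle in the bottom layer, which I throw away.

So I will leave the powder dry, add the label, and shake 2.5 g with 20 mL of acetonitrile for 30 minutes before the salts go in.

The case for skipping water is not extensively tested. I will spike blank tea and try both versions, holding acetonitrile constant, and restore the soak only if raw areas support it. Corrected recovery cannot decide this, since the label disappears along with the analyte and the ratio still looks fine.

My real atropine also sits inside plant fragments, which may release it less readily than a spike. I will cross-check a contaminated, unsorted sample with acidified aqueous methanol before quoting any reduction.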